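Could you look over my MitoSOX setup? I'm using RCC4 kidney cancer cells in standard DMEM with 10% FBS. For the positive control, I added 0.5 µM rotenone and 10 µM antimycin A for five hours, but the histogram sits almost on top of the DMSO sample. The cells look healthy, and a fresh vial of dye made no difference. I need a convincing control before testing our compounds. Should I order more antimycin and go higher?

Change the treatment medium first. RCC4 cells are glycolytic, and while they have glucose, even 100 µM antimycin may accomplish little. The likely, though unproven, reason is that glucose provides ATP and antioxidant reducing power. Findings elsewhere are mixed, so let your next run decide.

Set up four conditions: DMSO with glucose, inhibitors with glucose, DMSO without glucose, and inhibitors without glucose. I would expect a large shift only in the last.

Base them all on glucose-free DMEM containing dialyzed FBS and the usual glutamine and cystine, adding glucose back to the first two. Rinse the wells twice in warm PBS before switching. Keep rotenone at 0.5 µM, test antimycin at 1, 10, and 100 µM, and incubate for 4–6 hours. Follow with 30 minutes in 5 µM MitoSOX, preferably in sugar-free buffer, then wash and read.

Compare medians after gating with a viability dye, and cut the time if starvation kills many cells. Death itself doesn't demonstrate superoxide. For specificity, check that SOD2 overexpression suppresses the signal.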